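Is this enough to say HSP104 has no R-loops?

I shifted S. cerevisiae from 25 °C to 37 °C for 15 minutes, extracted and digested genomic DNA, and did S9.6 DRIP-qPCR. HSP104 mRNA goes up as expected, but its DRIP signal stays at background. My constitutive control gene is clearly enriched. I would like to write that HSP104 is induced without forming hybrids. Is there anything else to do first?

DRIP with a positive control is the standard approach, but that control only shows that hybrids at another locus survived your prep. Those at an abruptly induced gene can be missed completely, most likely because they come apart in unfixed material. Your negative leaves the question open.

Switch to R-ChIP, which traps RNase H1 on hybrids inside the cell. Grow a strain expressing FLAG-tagged RNase H1 and an empty-vector strain, each with and without heat shock. Above all, add formaldehyde to 1% while the cultures are still at temperature, and fix for 10 minutes before pelleting. Quench, break the cells, sonicate, keep 2% as input and pull down with anti-FLAG. After crosslink reversal and qPCR, percent input is about 2 × 2^(Ct_input − Ct_IP).

If hybrids form, HSP104 should climb with heat and exceed both an intergenic amplicon and the shocked empty-vector control. Don't divide by your constitutive gene, because heat may repress it.

Evidence that this works better across heat shock genes is thin, and binding is an indirect readout, so report both assays together.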